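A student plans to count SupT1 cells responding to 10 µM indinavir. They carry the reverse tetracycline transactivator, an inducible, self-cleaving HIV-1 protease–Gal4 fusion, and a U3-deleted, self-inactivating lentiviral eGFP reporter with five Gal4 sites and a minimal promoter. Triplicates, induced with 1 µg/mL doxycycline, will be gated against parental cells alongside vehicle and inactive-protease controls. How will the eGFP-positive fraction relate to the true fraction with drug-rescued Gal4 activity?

If the count came out wrong despite good controls, I would first suspect cells that had rescued Gal4 but stayed below the gate. Inactive protease gives maximal signal, so that control could look fine while partly rescued cells were too dim to count. However, 10 µM indinavir is far above its usual submicromolar cellular potency, and five Gal4 sites give strong activation. Provided you allow roughly two days for induction and eGFP accumulation, this loss should be small.

A silenced reporter would also hide responders. It would have to affect a sizeable share of cells to matter, and would then normally show up as a dark population in an inactive-protease control made from the same reporter line.

In the other direction, eGFP might be expressed without Gal4. The U3 deletion removes the LTR's promoter and enhancer activity, leaving only occasional integration-site effects, which your vehicle control would reveal.

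I would therefore expect the eGFP-positive fraction to track the true rescued fraction closely, perhaps slightly underestimating it. Vehicle-treated cells should sit near parental background, and indinavir-treated cells should approach the inactive-protease control. The plan is sound as it stands.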